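When does a cell marker stop meaning what the catalog says? Sometimes an injury is enough. Researchers gauge nerve regrowth from cultured retina by staining a protein called βIII-tubulin. But after the blood supply is interrupted, more support cells bearing that protein spread from the tissue, and can be scored as regeneration.

A change of species can do it too. Mouse immunologists use CD4 to tell certain T cells from B cells. In a rat spleen, a large class of B cells wears the same badge. Specificity, in short, is only known where someone has looked.

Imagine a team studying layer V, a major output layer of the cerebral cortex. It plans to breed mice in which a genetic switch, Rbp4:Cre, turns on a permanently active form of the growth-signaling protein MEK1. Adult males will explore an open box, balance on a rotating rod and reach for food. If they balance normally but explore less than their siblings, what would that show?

This team has carried a marker from one setting, the cortex, into a larger one, the whole mouse. Any other cells that throw the switch can contribute to behavior, much as support cells contribute stain and B cells contribute counts. Here those cells are known to include the liver's, so neurons could be blamed for another organ's trouble.

With Rbp4:Cre activating MEK1, the liver grows abnormally large. Whether that explains the quieter behavior is untested, so the team should report lower activity of possibly systemic origin. Implicating layer V requires a manipulation confined to the brain. The reaching task needs care as well, because these animals can fall ill and die on ordinary mild rations. They should eat freely except for 2-4 hours before a single 5-minute session each day.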